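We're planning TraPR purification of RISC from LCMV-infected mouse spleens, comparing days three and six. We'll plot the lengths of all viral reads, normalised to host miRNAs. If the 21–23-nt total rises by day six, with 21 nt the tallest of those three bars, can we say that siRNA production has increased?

Unequal sequencing depth is the usual objection, but your normalisation covers that. I'd look harder at treating a size bin as one substance, because different molecules landing together read as more of the expected one. On DNA gels, for example, certain folded single strands run beside multistranded forms and get miscalled as multimers.

Your 21-nt bar likewise includes the shoulder of an abundant 20-nt species: LCMV 5′ ends with a non-templated G, apparently produced largely without Dicer. TraPR doesn't remove them, so their accumulation could pass for increased siRNA production.

Allow up to three soft-clipped bases when aligning, and use full read lengths. Score terminal reads with that G as a separate class, but keep other terminal reads, which are rich in likely siRNAs. Before claiming an increase, check that the remainder still rises and peaks near 22 nt on both strands.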